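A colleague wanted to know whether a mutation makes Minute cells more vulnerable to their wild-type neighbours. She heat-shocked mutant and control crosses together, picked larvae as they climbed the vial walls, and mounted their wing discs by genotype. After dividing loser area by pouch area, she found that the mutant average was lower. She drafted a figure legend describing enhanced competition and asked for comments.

That legend could credit the mutation with an effect of picking more males. Minute cells occupy much less of the pouch in males than in females, without detectably more border death. The gap persists with autosomal FLP and is absent from neutral clones, so equal heat shocks offer no protection. She should repeat with sexed larvae and compare genotypes within one sex and batch. She should also count the apoptotic fraction of losers at clone borders and centres separately. If coverage stays lower but border death is unchanged, a growth difference is the better reading.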